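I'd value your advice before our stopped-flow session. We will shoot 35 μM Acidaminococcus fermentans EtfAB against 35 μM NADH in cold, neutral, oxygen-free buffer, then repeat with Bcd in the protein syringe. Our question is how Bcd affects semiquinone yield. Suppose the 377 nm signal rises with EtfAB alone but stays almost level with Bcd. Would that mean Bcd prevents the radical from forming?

No. With Bcd, this reaction ends with about one anionic semiquinone per EtfAB, more than without it, although 377 nm barely changes. Binding probably weakens the radical's absorbance, though hydroquinone formation and NADH consumption may account for much of the flatness. A fit to free-protein spectra could therefore undercount it as well.

First, titrate EtfAB anaerobically with dithionite to its maximal 377 nm peak. Mix it with Bcd at your working concentrations and compare the spectrum with the sum of the separate spectra. The mixture can read about 5% lower. Repeat with oxidized EtfAB, since a change there means the effect is not specific to the radical.

The yield itself needs electron paramagnetic resonance. Freeze matched NADH endpoints with and without Bcd, and record them at 130 K with identical, nonsaturating settings. Convert the double integrals to concentrations using dithionite-titrated semiquinone standards of 5, 10, 20, 40 and 80 μM. Replicate both endpoints, and report the size of Bcd's effect from those counts.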